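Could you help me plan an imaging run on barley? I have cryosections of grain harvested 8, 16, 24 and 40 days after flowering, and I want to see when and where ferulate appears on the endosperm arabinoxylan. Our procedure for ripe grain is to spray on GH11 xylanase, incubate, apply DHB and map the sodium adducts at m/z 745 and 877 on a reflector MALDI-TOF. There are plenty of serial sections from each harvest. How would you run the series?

Add an acetylxylan esterase to the digest. In young wheat, arabinoxylan is heavily acetylated, and your early barley may be similar. Xylanase then releases acetylated oligomers at m/z 743 and 875, whose M+2 isotopes fall about 0.01 Da from your targets. Separating them takes a resolving power near 70,000. Those isotopes carry about a tenth of the parent signal, while feruloylated signal can be under a hundredth of the nonferuloylated signal. Your early images could therefore mostly show acetylation.

1. Choose an esterase, for example from family CE6, and confirm on a feruloylated standard that it leaves ferulate attached. Do not substitute alkali, which removes both esters.
2. Desalt both enzymes into water. Use the mixture at all four harvests, since deacetylation enlarges the unmodified oligomer pool and may improve xylanase access.
3. Give adjacent sections xylanase alone and look for ladders spaced by 42 Da. The evidence comes from limited work in wheat, so these controls tell you which barley stages are affected. If none has ladders, you can drop the esterase.
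4. Spray finely, starting with about 5 U/mL xylanase at 0.3 µL/mm². Incubate for three hours at 40 °C in saturated humidity. Raise the esterase dose on day 8 tissue until the ladders disappear.
5. Spray the same amount of xyloglucan heptasaccharide on every section as an internal standard, because young tissue can respond many times more strongly. Then apply DHB with equimolar dimethylaniline.
6. Check that 743 and 875 have gone while 745 and 877 remain. Where an acetylated peak survives, subtract its predicted M+2 intensity from the target and regard small remainders as uncertain.
7. Compare feruloylated-to-nonferuloylated signal ratios across harvests. Report them as relative indices, because the two classes ionize differently.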